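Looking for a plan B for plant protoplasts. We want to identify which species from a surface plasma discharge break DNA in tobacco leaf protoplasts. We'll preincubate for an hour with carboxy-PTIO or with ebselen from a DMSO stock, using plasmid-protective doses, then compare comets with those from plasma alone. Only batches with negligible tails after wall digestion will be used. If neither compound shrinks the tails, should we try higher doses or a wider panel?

Best answer: People will suggest that digestion has already wrecked the DNA, but your batch criterion takes care of that.

I'd look instead at how the doses earn their place. They are validated on something that cannot be poisoned, then applied to something that can. Whenever an intervention can produce the outcome it's supposed to suppress, "no improvement" may be benefit and harm added together. In your design, breaks from either compound or from the solvent would be charged to the plasma. You could cross off the right species, and higher doses might deepen the error.

Carboxy-PTIO is a known example: it can protect plasmid almost fully while itself causing around 60% comet damage in lymphocytes. It looks harmless or even protective in certain other cells and assays, so protoplasts need their own test. Concentrated DMSO also harms cells and can dissolve agarose, which may rule out your ebselen delivery.

Leave the plasma off and give protoplasts each scavenger, and each solvent separately, for the full hour, with the same temperature and embedding. Include buffer and a positive control. Anything exceeding buffer by more than replicate scatter needs a lower dose or shorter incubation, followed by a fresh check on plasmid. Replace it if no condition is both harmless and effective. Then repeat at several exposure times, always including zero, before calling any scavenger ineffective.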